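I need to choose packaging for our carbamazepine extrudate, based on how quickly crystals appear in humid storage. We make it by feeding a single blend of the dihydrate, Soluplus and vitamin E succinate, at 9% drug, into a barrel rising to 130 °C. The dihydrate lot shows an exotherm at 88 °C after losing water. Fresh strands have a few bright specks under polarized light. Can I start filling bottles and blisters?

Most people would store these strands and track crystal growth, but those specks are probably seeds that would confound your packaging comparison. In a preblend, the dihydrate can dehydrate, become disordered and recrystallize before the polymer flows.

Remake the material first. Melt the Soluplus and plasticizer upstream at about 140 °C, cool the melt to about 60 °C, and feed the dihydrate separately just before a 90° kneading block. Keep the remaining zones equally cool. Start storage once polarized light shows no crystals, and measure residual water too, since this route's stability is unestablished.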